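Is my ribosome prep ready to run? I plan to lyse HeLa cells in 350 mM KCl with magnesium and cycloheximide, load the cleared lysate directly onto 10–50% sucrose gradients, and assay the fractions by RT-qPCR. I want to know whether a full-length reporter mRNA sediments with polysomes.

Best answer: A concentrated supporting ingredient always merits a thought, because it can change the process that it accompanies. In Ilyonectria fungi, the choice of buffer sugar can make or break DNA delivery, for unknown reasons.

Your buffer resembles one that can raise the 3′UTR share in micrococcal nuclease footprinting, perhaps by slowing digestion. Those fragments survive salt but not heavy digestion, so footprinters should treat salt as a digestion condition rather than a wash. Reports conflict, and they should check 100 against 350 mM themselves.

That effect needs a nuclease step, however, and you go straight from lysate to gradient. There is no digestion to alter and no footprint share to inflate. Keep the 350 mM KCl, keep everything cold, and run your gradients as planned.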